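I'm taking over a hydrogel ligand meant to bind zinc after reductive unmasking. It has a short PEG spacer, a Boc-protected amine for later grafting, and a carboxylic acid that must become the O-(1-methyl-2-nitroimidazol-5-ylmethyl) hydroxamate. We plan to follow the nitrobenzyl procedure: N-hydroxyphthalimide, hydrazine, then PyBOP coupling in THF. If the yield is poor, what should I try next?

My reflex would be to screen activators, but all those attempts would share one freshly made intermediate. When the common ingredient is what decays, changing the conditions around it tends to reproduce the failure. A useful fallback has to remove that dependence.

In this case every attempt would need the nitroimidazolylmethyl hydroxylamine, and that reagent is known to be unstable, however well its nitrobenzyl relative couples. I might spend weeks on HATU and EDC and finish by blaming the PEG. With no established rate or mechanism, I can't trust an ice bath to save it either.

So I'll reverse the order, preferably from the outset. I'll make the Boc-protected hydroxamic acid using carbonyldiimidazole and hydroxylamine hydrochloride, give it 20 minutes with sodium hydride in dry DMF at −5 °C, add the chloromethyl nitroimidazole, and leave it 18 hours at room temperature. There must be no heating, given the runaway risk. The 70–85% O-alkylation yield belongs to a cinnamic substrate, so my linker gets a small pilot at 1.0–1.1 equivalents each of base and chloride, with carbon NMR to check that the methylene is on oxygen.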